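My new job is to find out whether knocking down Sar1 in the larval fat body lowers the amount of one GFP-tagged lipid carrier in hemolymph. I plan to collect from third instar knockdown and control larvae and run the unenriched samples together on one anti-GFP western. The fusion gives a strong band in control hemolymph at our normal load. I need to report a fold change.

The normal approach is to read a faint or absent band as less protein in the blood, and that can mislead when a fusion has never been detected. Anti-GFP blots of lightly loaded, unenriched larval hemolymph miss something like half or more of known circulating proteins. If I were screening new fusions, I would need several known ones, tagged the same way, to estimate my miss rate.

Here, though, I have one fusion, and its control band is strong. That band will sit on the same membrane as the knockdown lanes, showing that the assay sees this very protein. How often it misses other proteins has no bearing on my comparison.

I will take independent collections from stage-matched larvae carrying the same number of tagged copies, load equal hemolymph volumes, and keep the exposure in the linear range. Then I will divide the background-subtracted knockdown signal by the control signal. If the band vanishes, I will report a fall below the detection limit. I am going ahead with the ordinary blot.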